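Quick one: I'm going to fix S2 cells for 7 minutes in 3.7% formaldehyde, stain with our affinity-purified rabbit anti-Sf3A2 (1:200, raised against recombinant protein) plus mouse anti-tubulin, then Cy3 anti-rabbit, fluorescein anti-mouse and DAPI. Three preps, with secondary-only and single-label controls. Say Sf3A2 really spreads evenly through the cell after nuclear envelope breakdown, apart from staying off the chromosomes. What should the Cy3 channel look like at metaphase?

I start with an evenly distributed protein and ask whether the staining would put a pattern into it. Seven minutes in 3.7% formaldehyde is a short fixation, so some soluble Sf3A2 could wash out during permeabilization. To create a convincing spindle, though, most of the cytoplasmic pool would have to leave while the spindle pool stayed. With no extraction before fixation, I would mainly expect some loss of brightness. Cell thickness and exclusion of organelles from the spindle region might make the centre slightly brighter, but should not draw fibres.

Could the rabbit antibody bind the spindle itself? Cross-reaction is possible, and a secondary-only control would not detect it. It would have to be strong enough to stand above the real diffuse signal, however. The antibody is affinity purified against a recombinant antigen and used at an ordinary dilution, and nothing here suggests recognition of tubulin. I therefore consider that unlikely to dominate.

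Bright fluorescein-labelled microtubules could also leak into the Cy3 channel, or the anti-rabbit secondary could recognize the mouse antibody. Suitable filters and cross-adsorbed secondaries normally keep both effects small, and the single-label controls will reveal them, provided the tubulin-only sample receives both secondaries.

So I expect diffuse, perhaps slightly grainy Cy3 fluorescence throughout the metaphase cell, with a darker region matching the DAPI-stained chromosome plate. That gap will be clearer in a confocal section than in widefield, where light from above and below partly fills it. The spindle should be obvious in fluorescein, with no distinct corresponding fibres, poles or kinetochore dots in Cy3. Neighbouring interphase cells should show mainly nuclear staining. If a sharp Cy3 spindle did appear with clean controls, I would check that it disappears after Sf3A2 RNAi before accepting it as real localization.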